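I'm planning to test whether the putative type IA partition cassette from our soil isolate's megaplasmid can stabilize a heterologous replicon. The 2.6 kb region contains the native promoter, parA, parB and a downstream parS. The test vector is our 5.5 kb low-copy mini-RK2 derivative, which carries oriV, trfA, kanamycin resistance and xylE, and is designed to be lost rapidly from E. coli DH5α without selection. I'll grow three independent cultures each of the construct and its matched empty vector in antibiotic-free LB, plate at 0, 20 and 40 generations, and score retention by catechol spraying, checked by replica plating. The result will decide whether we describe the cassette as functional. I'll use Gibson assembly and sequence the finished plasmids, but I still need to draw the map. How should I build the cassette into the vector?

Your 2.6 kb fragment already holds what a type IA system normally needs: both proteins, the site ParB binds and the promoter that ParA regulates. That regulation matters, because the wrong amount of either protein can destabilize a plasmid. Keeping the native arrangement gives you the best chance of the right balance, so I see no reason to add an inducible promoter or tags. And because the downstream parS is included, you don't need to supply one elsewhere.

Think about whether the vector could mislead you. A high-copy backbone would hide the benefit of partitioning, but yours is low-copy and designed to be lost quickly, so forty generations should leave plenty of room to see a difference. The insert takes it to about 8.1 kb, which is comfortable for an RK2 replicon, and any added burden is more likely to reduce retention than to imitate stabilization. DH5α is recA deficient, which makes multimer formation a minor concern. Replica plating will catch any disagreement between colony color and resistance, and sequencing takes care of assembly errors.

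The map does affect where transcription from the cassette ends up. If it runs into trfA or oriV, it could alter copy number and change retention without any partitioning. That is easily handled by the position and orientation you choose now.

Could the cassette's proteins also disturb the vector? Type IA ParB loads at parS and spreads along neighboring DNA, sometimes silencing genes kilobases away. On an 8.1 kb circle, nothing is more than about 4 kb from parS. Silencing trfA could increase loss, while silencing both markers could imitate it, so a working cassette risks being scored as useless.

Neither orientation nor terminators would prevent that, but a protein clamped on the DNA in ParB's path should obstruct it. So assemble the intact 2.6 kb region between two high-affinity lac operators, leaving oriV, trfA and both markers outside them. Add lacIq to the backbone, since the operators are only barriers while LacI is bound and the host may not make enough. For the same reason, keep IPTG and other lac inducers out of the media.

Use that same backbone, including the operators and lacIq, as your empty vector, and check that it remains unstable. Then run the retention comparison as you planned.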